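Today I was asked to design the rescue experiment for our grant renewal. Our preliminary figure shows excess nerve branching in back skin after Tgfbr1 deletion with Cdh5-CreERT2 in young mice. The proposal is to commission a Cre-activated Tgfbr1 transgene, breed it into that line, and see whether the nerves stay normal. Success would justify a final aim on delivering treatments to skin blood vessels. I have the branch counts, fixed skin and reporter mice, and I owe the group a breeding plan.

What stands out is that the same Cdh5 driver would control both deletion and rescue, with nerves as the readout. Perineurial cells around skin nerves express enough VE-cadherin to recombine, and removing a receptor from them can change branching. The transgene would restore Tgfbr1 in sheath and vessel together, so even a perfect rescue could not justify targeting vessels. My breeding plan has to separate them.

First, I will induce the reporter mice with our exact regimen, since labeling may vary with age and dose. I will stain thick sections for CD31, neurofilament and S100β and examine individual optical planes. Labeled, CD31-negative tubes containing axons and Schwann cells are perineurium. I will concentrate on bundles of more than five fibers, because the thinnest nerves rarely have these sheaths.

Second, I will sort reporter-positive cells from induced mutants and controls, as CD31 enrichment would lose the population I need. I will identify it by Krt19, Slc2a1, Itgb4 and Perp without Pecam1, and measure Tgfbr1 expression and loss, also checking any Schwann and mural cells. If the non-endothelial cells never express it or retain it, the original plan can stand.

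Otherwise, the third step gets most of the budget. I will cross our floxed allele to Krt19-CreERT with a reporter and compare branch points per labeled nerve with reporter-bearing controls, scoring blind. Hair cycle stages must match because nerves remodel, and I must check follicle morphology and cycling because follicles also recombine. Excess branching would support a sheath role, while normal branching might only reflect sparse deletion. The vascular aim needs its own positive result from an endothelial driver verified to spare perineurium.

Finally, I will reword our figure legend: "Tgfbr1 is required in Cdh5-expressing cells; endothelial and perineurial contributions remain unresolved." Evidence for perineurial control of branching is thin and concerns Alk1, so these crosses must tell us whether it extends to our receptor.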